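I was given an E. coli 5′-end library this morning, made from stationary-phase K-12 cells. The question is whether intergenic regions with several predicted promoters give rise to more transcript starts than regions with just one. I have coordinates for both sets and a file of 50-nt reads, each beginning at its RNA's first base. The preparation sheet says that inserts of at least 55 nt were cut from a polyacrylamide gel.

I will search the raw reads for the 3′ adapter and trim it before aligning anything. Despite that gel cut, something like half could contain adapter, and an end-to-end aligner would discard most of those. If one set of regions favours short products, that loss would distort the very comparison I am making.

I will leave 5′ ends intact, note each insert's length, and align trimmed and untrimmed reads alike. Failures get exact prefix matching, one base shorter each round, down to 15 nt, a floor I will test with shuffled reads. Prefixes without adapter behind them go in their own category, since errors or mispriming can also end a match.

I will count first bases by strand, weighting n equally good locations at 1/n each. For every length, enrichment is the set's share of mapped reads divided by its share of the genome. I also need non-promoter controls and a repeat using unique reads, with adapter required for short ones. Short inserts might be abortive transcripts, but random priming can produce them too, so that reading stays tentative.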